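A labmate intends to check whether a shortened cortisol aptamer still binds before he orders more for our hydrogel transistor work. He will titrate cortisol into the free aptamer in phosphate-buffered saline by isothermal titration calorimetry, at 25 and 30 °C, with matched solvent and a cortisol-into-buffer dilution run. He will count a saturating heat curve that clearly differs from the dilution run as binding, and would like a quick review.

These temperatures would deserve a second look if he were judging binding from a DNA-hydrogel transistor, where a cortisol aptamer can give no signal at 25 to 30 °C despite binding in solution. However, he is measuring the heat of binding directly, so the loss of an electrical response cannot mislead him. Calorimetry detects that binding even where the transistor is silent, and his dilution run is the right control. He should go ahead as written and take a clear binding curve as showing that the shortened aptamer binds in solution.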